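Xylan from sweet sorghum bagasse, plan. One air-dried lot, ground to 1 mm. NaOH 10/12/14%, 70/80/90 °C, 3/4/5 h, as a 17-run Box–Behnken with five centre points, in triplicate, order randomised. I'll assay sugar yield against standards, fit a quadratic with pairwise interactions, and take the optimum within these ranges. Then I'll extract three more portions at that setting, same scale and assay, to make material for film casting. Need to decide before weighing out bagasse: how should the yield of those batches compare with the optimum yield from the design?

The three batches should give about the predicted optimum yield, within ordinary extraction and assay scatter. The lot, grind, scale and assay are all unchanged, so they are essentially further replicates inside the range studied.

Could a quadratic through only three levels misjudge the yield between them? It would take a sharp peak or threshold within a step of 2 percentage points of NaOH, 10 °C or 1 h. Alkaline xylan extraction changes smoothly over such narrow intervals, with solubilisation levelling off and degradation increasing gradually, and a quadratic approximates that well. Near a broad maximum, slightly misplacing the best setting also costs very little yield. The centre points and triplicates will give a good estimate of pure error for the routine lack-of-fit test.

I'll go ahead as planned and work out the bagasse per portion from the xylan needed for casting and the predicted yield, with the usual allowance for handling losses. The mean of the three batches should fall within the model's prediction interval and will serve as confirmation.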